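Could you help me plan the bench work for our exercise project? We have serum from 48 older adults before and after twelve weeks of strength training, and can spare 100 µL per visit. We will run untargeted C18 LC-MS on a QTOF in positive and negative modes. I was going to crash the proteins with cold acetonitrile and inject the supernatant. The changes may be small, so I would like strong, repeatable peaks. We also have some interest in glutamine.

Make one change: acidify the serum to 1% (v/v) formic acid before it meets the acetonitrile. A plain crash removes protein well but can yield smaller, less consistent peaks. Acid may free hydrophobic metabolites that would otherwise be pelleted with carrier proteins, though this explanation is not established.

Respect both the amount and the order. The benefit appears at about 1% in the sample, so the familiar 0.1% is too little. Acid added after the spin or in your eluents cannot replace it. Premixing it into the acetonitrile works, with slightly poorer reproducibility.

1. Divide the serum volume by (stock percentage − 1) to get the acid volume. Your 100 µL takes 11.1 µL of 10% aqueous formic acid.
2. Vortex for 30 seconds and place on ice. Work in small sets so that each tube has an equally short exposure.
3. Pipette in four volumes of cold acetonitrile, about 445 µL, and vortex for 30 seconds.
4. Leave cold for 30 minutes, centrifuge for 15 minutes at 16,000 × g and 4 °C, and transfer the supernatant.
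5. Process blanks and quality control pools in exactly this way.

The solvent ratio, times and spin are ordinary starting values. The gains rest on one laboratory's work, so rehearse before thawing participant samples. Prepare five or more aliquots of one pool by each route and acquire both modes. Compute each feature's coefficient of variation as 100 times its standard deviation over its mean. Switch if signals grow, more features come in below 30% and 5%, and the compounds you care about are retained. Total feature count may dip and should not decide it. Look for intensity gains in both modes, and improved agreement mainly in positive.

Validate glutamine separately, because it and some other amino acids can read lower after acid treatment. Finally, use the chosen extraction for both visits from every participant.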